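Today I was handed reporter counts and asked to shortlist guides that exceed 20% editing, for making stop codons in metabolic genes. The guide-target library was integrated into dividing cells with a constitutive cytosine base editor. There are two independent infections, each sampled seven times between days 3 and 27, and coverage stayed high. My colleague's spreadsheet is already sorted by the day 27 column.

What catches my eye is nearly four weeks of growth with the editor always on. By then, editing can sag and replicates can disagree despite high coverage, perhaps because less active cells multiply faster. Good guides could miss our cutoff.

I'll plot mean editing at positions 4–8 over time and find consecutive harvests near the maximum where infections and adjacent days agree. Days 10–17 are my starting guess, though the evidence is narrow. I'll drop later harvests if editing or agreement falls, divide summed edited by summed total reads within each infection, and build the shortlist from those pooled estimates.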